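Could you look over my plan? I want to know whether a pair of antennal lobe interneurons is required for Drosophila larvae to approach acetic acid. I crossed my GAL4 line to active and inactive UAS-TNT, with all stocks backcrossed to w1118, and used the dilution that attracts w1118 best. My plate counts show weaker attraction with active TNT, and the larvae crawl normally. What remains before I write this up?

Cross each TNT line to w1118 without the driver. The active strain can apparently lower attraction by itself, even after backcrossing and at the best wild-type dose. Neither inactive TNT nor normal crawling excludes this. Evidence is limited to one odorant and assay, so check your stocks.

Pilot these two crosses and driver with inactive TNT at several dilutions. Fix the lowest concentration that attracts all three robustly and similarly, then run all four genotypes together. Claim a requirement only if silenced larvae fall significantly below both driver with inactive TNT and active TNT alone.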